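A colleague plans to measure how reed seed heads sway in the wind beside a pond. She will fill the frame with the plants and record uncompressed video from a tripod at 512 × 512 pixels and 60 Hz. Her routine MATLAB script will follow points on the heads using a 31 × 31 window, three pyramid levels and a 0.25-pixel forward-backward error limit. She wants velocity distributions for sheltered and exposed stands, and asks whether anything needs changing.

The thing to establish in reviewing this plan is what the tracked points will lie on. These KLT settings are known to misbehave on flowing water with no distinct objects, where points make large spurious leaps and the 0.25-pixel limit excludes most tracks. For that subject one uses a 129 × 129 window with one pyramid level, trading speed for fewer leaps, and eases the limit to a workable 8 pixels.

Her points will lie on seed heads, and the pond is merely where the reeds grow. Wind-blown plants are distinct objects, and when they are filmed from a fixed camera at 60 Hz her settings give plenty of usable tracks. Enlarging the window would slow the analysis, while easing the limit would let in more tracks without making any more accurate.

She can take velocity as the change in position between neighboring frames, selecting tracks in the same way for both stands and saying how she did so. The plan should go ahead with its settings unchanged.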